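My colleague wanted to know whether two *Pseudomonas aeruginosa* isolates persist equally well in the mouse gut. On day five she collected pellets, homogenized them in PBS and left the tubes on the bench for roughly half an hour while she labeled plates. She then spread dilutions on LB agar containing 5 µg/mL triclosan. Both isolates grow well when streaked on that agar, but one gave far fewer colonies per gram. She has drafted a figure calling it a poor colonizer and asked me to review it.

Most people would compare log counts and accept the difference, but the plating could have created it. Half an hour in PBS can stop living, normally resistant *P. aeruginosa* from forming colonies on LB-triclosan. Her streaks skipped that exposure. The loss depends on strain and apparently on plating density, so rescaling cannot repair it. She should plate fresh PBS homogenates on Vogel–Bonner minimal agar without triclosan. Alternatively, she can replace PBS with LB broth throughout, once she has validated that for feces. The figure should wait for those counts.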